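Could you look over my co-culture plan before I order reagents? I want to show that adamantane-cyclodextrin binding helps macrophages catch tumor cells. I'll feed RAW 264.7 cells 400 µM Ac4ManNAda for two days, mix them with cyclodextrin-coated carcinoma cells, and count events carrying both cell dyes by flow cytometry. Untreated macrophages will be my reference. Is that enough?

No, because that labeling activates RAW 264.7 cells by itself, bringing CD86, F-actin and migration to about LPS levels. Your comparison would mix activation with binding.

Split one labeled batch among uncoated targets, coated targets, and coated targets preincubated with excess amantadine, all at 1:1 for 4 h. Separately, give macrophages 400 µM amantadine or 2 mM ManNAc for 48 h without cyclodextrin, and stain CD11b and CD86 beside labeled and vehicle cells to distinguish tag from sugar. Credit recognition only with the capture that exceeds the uncoated level and disappears on blocking.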